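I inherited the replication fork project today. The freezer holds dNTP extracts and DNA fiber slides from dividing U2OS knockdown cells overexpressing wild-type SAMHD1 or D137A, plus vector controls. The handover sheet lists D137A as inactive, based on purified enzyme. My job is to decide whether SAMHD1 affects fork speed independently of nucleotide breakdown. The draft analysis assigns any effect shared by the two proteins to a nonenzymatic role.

That assignment works only if D137A leaves the pools alone. Its defect is in allosteric activation, though, and the catalytic site is still there. With overexpression I should expect partial depletion, which could itself change fork speed. I could end up calling a hydrolysis effect nonenzymatic.

My priority is a new round that includes D207N at the same protein level, because I need a broken active site for this argument. I will measure pools and forks separately in matched cultures.

For every dNTP, I will work out R = (vector − mutant) / (vector − wild type) and its uncertainty over independent transfections. I expect D207N near zero and D137A between zero and one. I cannot read that number as a fraction of enzyme speed, since synthesis and consumption also shape pools.

Reports from different labs conflict, so I will run the frozen extracts now to see whether D137A depletes in these cells. I will argue for independence from dNTP hydrolysis only if the fork effect persists with D207N while its pools stay at vector levels.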